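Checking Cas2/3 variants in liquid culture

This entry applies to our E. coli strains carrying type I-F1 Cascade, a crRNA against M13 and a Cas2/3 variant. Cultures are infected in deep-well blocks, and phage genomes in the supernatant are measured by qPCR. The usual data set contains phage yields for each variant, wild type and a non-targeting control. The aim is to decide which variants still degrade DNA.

A hasty report would call every low-yield variant active, including dead ones. Cascade alone can suppress M13 plaques, and counting the phage by qPCR does not reveal what stopped it.

1. Include wells with targeting Cascade but no Cas2/3. If their yield matches wild type, protection cannot establish even residual activity. Non-targeting wells miss this because they also lack binding.

2. Transform all strains with a multicopy plasmid containing the PAM and a full-length, matched protospacer, and in parallel with a non-target plasmid. Efficient interference against this target requires Cas2/3.

3. Plate dilutions with inducer and antibiotics for every plasmid, so survivors must keep both system and target.

4. Divide non-target by target colonies per microgram, which corrects for competence. Perform three or more independent experiments to estimate scatter.

5. Assign to Cas2/3 only the interference above the Cascade-only value, because Cascade has a marked partial effect here. Interpret variants only if wild type clearly separates from that value.

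6. Verify conclusions with purified proteins, because missing colonies are indirect evidence of cutting.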